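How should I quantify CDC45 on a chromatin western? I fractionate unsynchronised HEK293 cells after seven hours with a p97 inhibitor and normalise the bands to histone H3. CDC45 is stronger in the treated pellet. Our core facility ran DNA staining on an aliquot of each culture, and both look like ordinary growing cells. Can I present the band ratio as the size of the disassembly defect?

Not yet. Your band pools CDC45 from working, stalled and terminated replisomes, and the facility's plots cannot exclude widespread stalling. Think of a photograph of a ring road: the cars can be spaced identically whether they are driving or parked. Several hours of p97 inhibition appears to park cells all round the cycle, although arrest outside S phase is inferred from markers.

Run extra dishes beside your next fractionation. Feed them 10 µM EdU for 20 minutes before treatment, collect a starting dish, and switch the washed remainder into inhibitor or vehicle. Collect more at three and a half hours, seven hours, and whenever your controls finish replication.

Ask the core to measure EdU against DNA and gate on labelled, undivided cells. Subtract the G1 peak from their mean DNA signal, then divide by the distance between the G1 and G2 peaks. Expect about 0.5 initially, approaching 1 in vehicle.

A treated value that stays low means the band ratio cannot be assigned wholly to disassembly. Adding EdU only at harvest would reveal weak synthesis, but would miss the distance covered.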